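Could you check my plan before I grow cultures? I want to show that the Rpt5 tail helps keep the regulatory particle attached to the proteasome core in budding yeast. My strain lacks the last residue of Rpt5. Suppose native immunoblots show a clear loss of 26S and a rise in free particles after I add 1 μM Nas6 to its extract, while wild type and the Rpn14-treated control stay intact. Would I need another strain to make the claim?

No, that strain would be enough. A one-residue deletion misleads when it shows no defect and someone concludes that the entire tail is dispensable. This can happen with yeast Rpt2, whose weaker contribution appears once all three residues of its terminal HbYX motif are removed.

You are testing Rpt5, where losing the last residue is sufficient for Nas6 to separate the particles, and your reading would be a clear positive. Keep your strain, run the gels as planned, and, if they look as you describe, conclude that the tail stabilizes the proteasome.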